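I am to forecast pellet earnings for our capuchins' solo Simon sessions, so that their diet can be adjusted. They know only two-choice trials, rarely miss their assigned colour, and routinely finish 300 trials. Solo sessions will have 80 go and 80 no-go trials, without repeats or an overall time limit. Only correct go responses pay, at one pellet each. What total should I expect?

Quitting early seems unlikely, given their usual workload. I do notice that subjects taught always to act are getting a task that sometimes requires waiting, and they may answer everything. That would pin accuracy at 50% for both compatibility levels, creating a zero that makes a joint effect look social. Reports are mixed, so anyone interpreting that difference should check withholding.

My question, however, depends only on go trials. A selective monkey responds on about 80 trials and is paid for them. An indiscriminate one responds on 160 and is paid for the same 80. Retraining would not change the forecast, so I will count rewarded trials as usual and budget 80 pellets per monkey per session.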